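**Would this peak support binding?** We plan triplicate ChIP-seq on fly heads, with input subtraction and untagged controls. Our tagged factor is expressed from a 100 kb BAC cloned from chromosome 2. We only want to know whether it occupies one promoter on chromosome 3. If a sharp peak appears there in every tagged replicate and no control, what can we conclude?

**Best answer:** Your genotypes differ in DNA content as well as in the tag, and a score fed by two quantities can credit one for the other's effect. Protein gels offer a parallel, since a soft one can be blamed on a weak network when trapped air is probably responsible.

With BACs, suspect peaks can survive controls throughout the clone's source interval, probably because extra copies contribute extra reads. That requires the reads to align at the site in question. Yours align to chromosome 2, so even a large pile-up there couldn't build a peak on chromosome 3.

Read the result normally, as good evidence that the tagged factor occupies that promoter in heads.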